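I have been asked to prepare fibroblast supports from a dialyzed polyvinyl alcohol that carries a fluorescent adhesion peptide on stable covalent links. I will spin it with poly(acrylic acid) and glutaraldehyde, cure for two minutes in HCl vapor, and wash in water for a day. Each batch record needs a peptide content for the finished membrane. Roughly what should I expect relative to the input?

A small functional ingredient facing a long wash makes me pause, since washing can empty a material of anything weakly held without changing its appearance. When peptide is simply blended into these fibers, a first soak in water draws it out and the adhesion benefit goes too.

But that requires peptide that can move independently of the polymer. Mine is bonded to the chains, dialysis has removed the free fraction, and curing ties those chains into an insoluble network. I should expect peptide content per mass of polymer to stay near the input value. I will wash in water as written and make the routine measurement.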